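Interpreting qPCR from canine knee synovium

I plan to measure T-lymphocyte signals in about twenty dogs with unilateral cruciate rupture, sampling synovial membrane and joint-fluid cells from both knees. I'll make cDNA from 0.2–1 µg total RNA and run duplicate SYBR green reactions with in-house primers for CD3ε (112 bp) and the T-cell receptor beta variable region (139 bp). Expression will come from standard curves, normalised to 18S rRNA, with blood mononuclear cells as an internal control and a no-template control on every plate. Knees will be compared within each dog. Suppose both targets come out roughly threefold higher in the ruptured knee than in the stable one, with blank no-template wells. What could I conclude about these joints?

Picture a CD3ε transcript inside a synovial T cell. At sampling, its cell loses its blood supply or sits in aspirated fluid until it is spun down and lysed. During that wait, RNA can begin to decay, and messenger RNA may fare worse than 18S. To manufacture our result, though, the stable knee would have to lose about two-thirds of both messages relative to 18S, consistently across dogs. These are constitutive transcripts measured with short amplicons, so that is unlikely with comparable handling.

Once copied into cDNA, our molecule meets the primers amid sequences from fibroblasts and macrophages. SYBR green reports any double-stranded product, and blank no-template wells cannot exclude off-target amplification. However, two unrelated primer pairs would both have to misprime and give the same threefold rise. A shared T-cell source is much more likely, and melt curves and product sizes matching the blood mononuclear cells would support it.

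Genomic DNA might also travel with our transcript, and primers within a variable segment can amplify it from any cell. But each cell has only two copies of a locus, most DNA is removed during extraction, and T cells carry many copies of these messages. Similar background in both knees would shrink the difference. A few no-reverse-transcriptase wells, especially from low-yield samples, would show whether it contributes appreciably.

We could therefore conclude that the sampled material from ruptured knees contains roughly three times as much T-cell transcript per unit of RNA, most plausibly because T lymphocytes make up more of its cells. That needn't mean exactly three times as many T cells, and it doesn't establish activation, antigen specificity or whether they arrived before the rupture. The stable knee may also have early synovitis, so our finding is enrichment relative to that dog's other joint, which we cannot assume is healthy.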